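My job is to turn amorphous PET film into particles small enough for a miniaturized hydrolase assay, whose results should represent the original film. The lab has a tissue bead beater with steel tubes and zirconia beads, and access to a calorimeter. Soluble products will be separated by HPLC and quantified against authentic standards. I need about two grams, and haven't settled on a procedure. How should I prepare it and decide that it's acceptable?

Bead debris would spoil a turbidity reading, but I'm measuring separated soluble products, so that familiar worry can go.

What I have to establish is that a violently handled sample still stands for its source. The temptation is to measure the best-known property and stop. Yet handling can rearrange a material without changing that property, and the assay may respond to the rearrangement.

For PET, that property is crystallinity. Milling can leave it untouched while turning mobile amorphous polymer into rigid amorphous polymer, which is less digestible. The cause is probably frictional heat. I don't know that a bead beater does the same to film, but repeated impacts in a closed tube give me reason to suspect it. I would then underestimate how well our enzymes attack the film.

I'll pre-freeze the loaded steel tubes in liquid nitrogen, if they're rated for it, and rechill between short bursts. To see whether that suffices, I'll run triplicate 5–10 mg samples of particles and untouched film at 10 °C/min, using the first heating. The heat-capacity step at the glass transition gives the mobile fraction when its height is divided by 0.405 J/(g·K). The rigid fraction is the balance after crystallinity is also subtracted. All three must match the film.

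Since calorimetry can miss damage confined to surfaces, I'll also digest cooled and deliberately uncooled particles of one sieve fraction, and see whether product release tracks the mobile fraction.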